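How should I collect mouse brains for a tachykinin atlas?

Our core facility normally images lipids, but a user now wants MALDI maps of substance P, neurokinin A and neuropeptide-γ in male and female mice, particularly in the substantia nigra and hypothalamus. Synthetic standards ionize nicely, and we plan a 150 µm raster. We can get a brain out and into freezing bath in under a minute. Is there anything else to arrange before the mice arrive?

Best answer: Yes, get access to a conductive heat stabilizer. Your dissection is fast enough, but the brain should go into that instrument before it goes into the bath.

Spotted standards never encounter brain peptidases. Endogenous tachykinins do, right up until freezing and probably again when you thaw-mount. Heat shuts those enzymes down for good. Skip it and you should expect many intact peptides to be several times weaker, fragments to be inflated, and neuropeptide-γ possibly to be invisible. The losses vary across the brain, which is especially bad for an atlas.

The procedure is short. Warm the unit to 95 °C in advance. Put the complete, never-frozen brain in the holder and pull a vacuum so that it makes good contact. Select the fresh-tissue mode designed to preserve structure. Press start within a minute of decapitation, at the same elapsed time for both sexes. Give it the full time the instrument sets for that thickness, since the heat must reach the interior. Then freeze it and store it at −80 °C. Ordinary root-mean-square normalization is fine for the resulting images.

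People tend to worry about cooking the anatomy. You will see modest flattening, drier tissue and tiny voids, but your raster is coarse enough to cope. Check the morphology before offering anything much finer.

The imaging evidence is limited and comes from rats, so convince yourself with a few heated and a few snap-frozen mice. For each area, calculate:

Degradation ratio = substance P(1–9) intensity ÷ intact substance P intensity.

Inspect both terms as well as the ratio. Heating should push the intact peak up and the fragment down, whereas a mere change in ionization would move them together.

Should the equipment be out of reach, you can still map plentiful peptides from frozen brains. Supply the ratios with the atlas, and label empty regions "not detected", because the peptide may have been there in life.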